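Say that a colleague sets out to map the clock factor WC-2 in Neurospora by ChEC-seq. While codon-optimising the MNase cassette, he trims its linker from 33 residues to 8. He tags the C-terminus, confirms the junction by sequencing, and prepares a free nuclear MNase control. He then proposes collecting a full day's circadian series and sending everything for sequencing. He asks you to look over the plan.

Restore the 33-residue linker, or confirm that the short fusion cuts before collecting the series. A correct junction doesn't demonstrate cleavage. Trimming can leave a budding yeast fusion without detectable cutting, which warrants checking in Neurospora too.

Compare DNA from sequence-verified long-linker, short-linker and free MNase strains on a gel, before and 2.5 minutes after calcium. Use whichever fusion smears more than free MNase, or either if both do. Should neither pass, examine expression, permeabilisation and longer digestion, then try the other terminus. If he skips the gel, he should rebuild with 33 residues.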